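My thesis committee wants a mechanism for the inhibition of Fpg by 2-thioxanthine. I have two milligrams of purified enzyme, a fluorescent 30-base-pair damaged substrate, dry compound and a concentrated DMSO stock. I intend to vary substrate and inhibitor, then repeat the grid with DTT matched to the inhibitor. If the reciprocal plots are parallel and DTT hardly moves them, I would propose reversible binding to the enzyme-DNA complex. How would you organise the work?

Postpone the grid, because those results would not establish reversible binding. A disulfide that forms in DMSO stocks of 2-thioxanthine inactivates Fpg irreversibly. It oxidises the zinc-finger cysteines, probably by thiol/disulfide exchange, and releases the metal. Matched thiol protects poorly, slowing zinc loss only 1.5- to 2-fold at 10 mM compound.

Begin with the most informative comparison. Set up four cleavage reactions containing solvent, 1 mM TCEP, 0.2 mM compound, or compound plus TCEP, and add the enzyme after the TCEP. This reductant destroys disulfides essentially irreversibly, and at fivefold excess it largely prevents the inhibition. Inhibition that survived it would argue against a disulfide.

Next, find out what is in the tube. Examine the stock for disulfide by LC-MS, and use your powder to assay a fresh, reduced, DMSO-free solution. The pure thione does not inhibit Fpg at 400 µM.

Then watch the zinc directly with the indicator PAR. Each 200 µl reaction needs 5 µM Fpg and 100 µM PAR in 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% DMSO. Start with 10 mM compound or solvent and record absorbance at 500 nm, in triplicate at room temperature. Repeat with 10 mM DTT, including DTT by itself. Convert the readings with zinc sulfate standards, fit zinc released per enzyme to A(1 − exp(−kt)) and compare the rate constants, k, to reveal partial protection. The dose here is far above what inhibition requires.

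Finally, compare the masses of treated and untreated protein. You need this alongside PAR because zinc release does not identify its own cause, and TCEP can block inhibition even of cysteine-free enzymes.

You should see disulfide in the stock, inactive fresh compound, good TCEP protection and finger damage that DTT merely delays. With that in hand, drop the uncompetitive model and present your committee with zinc-finger oxidation by the disulfide.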